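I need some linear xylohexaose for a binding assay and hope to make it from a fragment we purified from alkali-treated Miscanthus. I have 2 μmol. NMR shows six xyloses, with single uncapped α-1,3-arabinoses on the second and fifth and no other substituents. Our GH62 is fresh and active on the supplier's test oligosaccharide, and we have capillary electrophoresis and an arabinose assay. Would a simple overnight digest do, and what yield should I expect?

Yes, go ahead with GH62 alone. The arrangement that can defeat it is an arabinose with another arabinose or glucuronic acid on the very next xylose. Your branches have two bare xyloses between them and there are no other decorations, so that obstacle is absent.

Set aside a little starting material, then digest the rest overnight with excess enzyme at its recommended pH and temperature. With two arabinoses per molecule, complete conversion gives 4 μmol of arabinose and 2 μmol of xylohexaose before purification losses.

The next morning, assay the free arabinose and run labelled samples of the digest, the reserved material and a xylohexaose standard. You are looking for loss of the original peak and a product that migrates with the standard. Once you see that, remove the protein and separate the product from arabinose by size exclusion.

Should you later work with branches on consecutive xyloses, test your enzyme on a known example first, since reports of blocking are inconsistent. This preparation calls for no second arabinofuranosidase.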